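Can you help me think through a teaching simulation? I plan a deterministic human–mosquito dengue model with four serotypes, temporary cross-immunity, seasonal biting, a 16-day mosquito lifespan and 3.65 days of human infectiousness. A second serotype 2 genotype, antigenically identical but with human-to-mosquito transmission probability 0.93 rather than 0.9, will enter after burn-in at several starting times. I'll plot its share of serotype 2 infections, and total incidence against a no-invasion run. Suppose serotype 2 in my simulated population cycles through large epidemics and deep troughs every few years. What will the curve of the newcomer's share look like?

Your newcomer gains about 3.3% per transmission cycle. A cycle takes roughly 20 days, or nearer 30 with incubation, so its odds against the resident grow by roughly 0.4 to 0.6 natural-log units a year.

You might expect troughs to stall this and produce a staircase. However, share depends on the difference in per-capita growth, and both genotypes face the same susceptibles however rare infections become. Moving the effective reproduction number from 0.5 to 2 changes selection only about two- to threefold, and a deterministic model has no chance extinction. Giving the same advantage through infectious period would change the timing somewhat while preserving replacement.

Seeding matters more, because a fixed inoculum could be a tiny share at a peak but a majority in a deep trough. Introduce a fixed fraction of serotype 2 infections to compare starting times fairly.

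Expect a broadly S-shaped rise towards 100%, taking roughly seven to eleven years from 10% to 90%. It will have modest ripples, steepening as epidemics build and slowing as they collapse, but will keep climbing through troughs. Total incidence should have a similar long-run average to the no-invasion run, although individual peaks may shift.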